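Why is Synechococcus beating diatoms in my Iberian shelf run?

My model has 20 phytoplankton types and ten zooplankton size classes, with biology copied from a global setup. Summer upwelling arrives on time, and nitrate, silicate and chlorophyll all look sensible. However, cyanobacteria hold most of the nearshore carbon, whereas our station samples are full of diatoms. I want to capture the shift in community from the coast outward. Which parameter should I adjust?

Most people would raise the diatom growth rate, but fast growth does not guarantee dominance. Look first at how grazing shuts down when food is scarce. If every grazer uses the same threshold, sigmoid or Ivlev factor, you are probably overprotecting tiny cells that already excel at taking up nutrients. Diatoms can end up rarest while total chlorophyll remains convincing. Retuning that common value or broadening prey preferences is unlikely to rescue them.

Instead, tie the threshold to the grazer's size:

1. Convert its volume V, in µm³, to T = 0.012·V^0.27 mmol C/m³.
2. Add up its prey, weighted by size preference, and subtract T. Call the result X, setting negative values to zero.
3. Use gmax·X/(X + k)·(1 − exp(−ΛX)) for specific ingestion and apportion it among prey. Keep your maximum rate gmax and half-saturation k, and set Λ to 1 m³/mmol C.

Try a coefficient of 0.025 too, which favors bigger plankton. The evidence is limited to one model and region, so compare both runs and your original with group biomass at your stations. Watch for some zooplankton classes dying out.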